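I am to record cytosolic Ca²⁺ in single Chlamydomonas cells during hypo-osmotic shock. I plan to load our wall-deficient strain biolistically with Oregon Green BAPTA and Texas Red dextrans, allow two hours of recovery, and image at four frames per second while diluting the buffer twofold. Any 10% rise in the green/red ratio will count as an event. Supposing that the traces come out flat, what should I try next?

My instinct would be to push harder, but that assumes that a cell missing one of its structures still detects the stimulus normally. A part that looks like mere protection can also be involved in sensing, and mutants that lack it can differ in other ways. If so, a stronger stimulus may achieve nothing.

Here the missing part is the wall. I might expect a naked cell to swell freely and open more stretch-activated channels, yet wall-deficient Chlamydomonas stay flat under shocks that make half or more of walled cells spike. Perhaps contacts between wall and membrane help with sensing, though the evidence is thin and the cause unproven. I could spend weeks adjusting this preparation and decide that the alga has no such signal.

I can check the dye with 120 mM NaCl, because with salt the ranking reverses and wall-deficient cells can respond more readily. For the real experiment, though, I should move to a walled wild type. Two other settings must change with it, since either could hide the improvement. Twofold dilution is too mild, so I will switch rapidly to deionized water containing 50 µM CaCl₂. Spikes average only about 6% with these dyes, so I will count rises of more than 3% above baseline lasting at least two consecutive frames, and check that rule for false positives in unstimulated traces.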